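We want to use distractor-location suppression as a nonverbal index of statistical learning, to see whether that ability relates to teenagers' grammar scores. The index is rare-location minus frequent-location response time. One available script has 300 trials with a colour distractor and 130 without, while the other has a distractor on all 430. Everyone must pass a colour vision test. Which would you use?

Colour blindness would be the obvious concern, but your screening covers it. Look instead at whether participants differ in something else that drives the index, because those with more of it will seem more able. Imaging estimates of how activity spreads through a brain have this trouble: they rise with the number of neurons recorded, so unequal sampling can look like biology.

Your unequal quantity is the distractor's pull. Teenagers who are pulled harder have more slowing to overcome. If they also have weaker grammar, a real positive link with learning could be cancelled or even reversed.

Take the first script. Suppression is partly a measure of capture, and those 130 trials let you estimate it, as rare-location minus distractor-absent time. Model the three conditions together with grammar, allowing correlated participant effects, and give intervals for both the raw correlation and the one controlling for capture. Estimate reliability over thousands of random splits, too. It can depend heavily on a few unusual teenagers, so rerun it, and the correlations, with bivariate outliers excluded under a rule chosen in advance.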